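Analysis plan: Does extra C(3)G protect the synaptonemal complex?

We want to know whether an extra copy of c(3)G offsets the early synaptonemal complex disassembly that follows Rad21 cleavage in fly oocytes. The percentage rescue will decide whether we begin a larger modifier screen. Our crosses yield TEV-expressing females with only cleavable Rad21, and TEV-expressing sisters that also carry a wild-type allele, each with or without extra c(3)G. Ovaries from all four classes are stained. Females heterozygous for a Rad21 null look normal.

The natural first move is to measure each defect against the sisters with a wild-type allele. We will not do so, because those sisters build cleavable Rad21 into their chromosomes and then lose it, whereas a null heterozygote keeps everything it builds with. They could show about half the full defect. A true rescue of one quarter could then read as one half, and any protection of the sisters would distort the figure further.

1. Females with only cleavable Rad21 plus TEV will form the full-loss group.
2. In each c(3)G background, we will collect females of that same Rad21 genotype without TEV, using a parent heterozygous for the protease. These provide the baseline.
3. Induced cleavable/+ sisters will be analyzed as a partial-loss group.
4. TEV in flies with only wild-type Rad21 will test toxicity, and uninduced null/+ flies will test dosage. Both must agree with the baseline, and initial assembly must be normal.
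5. In about 30 ovarioles per genotype, we will stage chambers by equatorial size and record when C(3)G becomes nucleoplasmic, with only dots remaining on chromatin.
6. Each induced group will be compared with its uninduced counterpart by a Mann-Whitney test.
7. For each background, the advance equals the mean uninduced stage minus the mean full-loss stage. Percentage rescue equals 100 × (1 − advance with extra C(3)G / advance without it).
8. Before starting the screen, we will repeat with a second cleavage position and with deGradFP. A heterozygous defect that recurs after degradation is unlikely to come from poisonous fragments.

Evidence for the heterozygous defect is narrow, and laboratories have had mixed results. We will therefore report its size in our own stocks, from cleavable/+ females with and without TEV.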